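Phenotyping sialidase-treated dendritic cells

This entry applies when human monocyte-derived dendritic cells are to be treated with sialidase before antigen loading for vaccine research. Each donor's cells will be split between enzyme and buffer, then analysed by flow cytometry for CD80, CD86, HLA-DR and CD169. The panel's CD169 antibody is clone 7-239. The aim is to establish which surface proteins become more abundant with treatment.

The usual practice is to score any brighter marker as upregulated, but for CD169 this may mislead. On mouse lymphoid cells overexpressing human CD169, surface sialic acids hinder 7-239, likely by filling the receptor's ligand site. Sialidase raises 7-239 staining on those cells, while clone 7D2 gains only slightly. Dendritic cells may behave similarly.

1. Add a 7D2 tube for every donor and condition. It costs little and gives you a second reading of CD169.
2. Wash the cells three times in PBS to remove medium glycoproteins. One digestion recipe is 0.4 U/ml Clostridium perfringens neuraminidase for 1 hour at 37 °C and 700 rpm.
3. Incubate matched cells in PBS alone under the same conditions, so that handling is equal. Check viability in both portions.
4. Stain an aliquot of each with MAL-II. This lectin binds sialic acids, so a fall confirms digestion.
5. Block Fc receptors, then stain with 7-239 and 7D2 for 30 minutes at 4 °C. Keep the clones in different tubes to exclude interference.
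6. For each clone, divide the background-subtracted median of treated cells by that of control cells. Fold changes let you compare antibodies of different brightness.
7. Before rebuilding the panel or reinterpreting earlier donors, titrate both clones on treated and control cells. This shows whether the expense is justified for dendritic cells.
8. Act on the pattern. If 7-239 rises much more than 7D2, switch to 7D2 as an approximate measure of abundance, since extra receptor cannot explain the gap. If both rise substantially, measure surface CD169 independently, for example by surface biotinylation and immunoblotting. If the enzyme leaves 7-239 unchanged, keep the existing panel.

Until that check is complete, take 7D2 as the reference, and do not list CD169 as upregulated on the strength of 7-239 alone.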